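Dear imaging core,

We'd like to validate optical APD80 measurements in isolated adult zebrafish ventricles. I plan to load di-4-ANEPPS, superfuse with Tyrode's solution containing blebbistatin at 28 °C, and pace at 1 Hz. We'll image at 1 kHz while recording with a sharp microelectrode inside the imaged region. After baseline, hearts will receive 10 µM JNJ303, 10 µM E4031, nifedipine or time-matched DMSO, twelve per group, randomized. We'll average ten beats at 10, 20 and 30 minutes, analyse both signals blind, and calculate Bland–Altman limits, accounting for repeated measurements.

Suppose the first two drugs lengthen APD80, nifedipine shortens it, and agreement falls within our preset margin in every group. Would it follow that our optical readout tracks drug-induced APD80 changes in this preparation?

Di-4-ANEPPS fluorescence follows membrane voltage, but the camera also registers movement, bleaching and background light. The issue is whether any of these could produce the proposed agreement if the optical signal were failing to follow repolarization.

Residual contraction could distort the tail of the action potential, and nifedipine could alter that distortion by weakening contraction. However, blebbistatin suppresses movement, and the electrode measures voltage by a different physical route. An optical artifact large enough to matter would appear as disagreement. The same applies to fluorescence from blebbistatin or the test drugs. The camera averages many cells while the electrode samples one, but recording within the imaged region tests precisely whether that difference matters.

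Dye toxicity, illumination or rundown could change the real action potential and so affect both signals together. Time-matched DMSO separates such drift from drug effects, and a real voltage change reported by both methods still counts as successful tracking. Likewise, JNJ303 at 10 µM may not act solely through the slow delayed rectifier, whose contribution in zebrafish is uncertain. That would matter for a claim about channel identity, but the claim here concerns duration alone.

Strong E4031 block could cause alternans or loss of capture at 1 Hz, complicating the ten-beat averages. Those events would be visible in the simultaneous recordings, and they would not readily manufacture agreement across all four groups. Finally, an unresponsive optical measure could match the electrode if durations barely varied, but the supposed results include both lengthening and shortening, with agreement maintained in each group. Sampling every millisecond is ample for durations of roughly a few hundred milliseconds.

None of these risks is likely to undermine the inference, so go ahead as planned. Given those results, it would follow with good confidence that the optical readout tracks drug-induced APD80 changes in this preparation, within the preset margin and over the range and conditions tested.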